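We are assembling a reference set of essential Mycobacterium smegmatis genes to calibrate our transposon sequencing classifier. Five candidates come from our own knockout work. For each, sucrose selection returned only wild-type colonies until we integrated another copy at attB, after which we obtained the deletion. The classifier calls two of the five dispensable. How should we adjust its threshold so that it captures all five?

Knockout results like yours arise whenever mutants fail to form, compete or survive sucrose without a second copy, which can happen even when the null is viable. Your classifier could be right, so test the labels first.

Transform each deleted strain with equal amounts of empty or gene-carrying attB vector bearing a new marker, selecting only that marker under your library's conditions. Verify loss of the old marker, and confirm nulls by PCR and Southern blot. Similar swaps per microgram mean that the gene is dispensable. Keep the essential label where only the gene-carrying vector swaps in.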